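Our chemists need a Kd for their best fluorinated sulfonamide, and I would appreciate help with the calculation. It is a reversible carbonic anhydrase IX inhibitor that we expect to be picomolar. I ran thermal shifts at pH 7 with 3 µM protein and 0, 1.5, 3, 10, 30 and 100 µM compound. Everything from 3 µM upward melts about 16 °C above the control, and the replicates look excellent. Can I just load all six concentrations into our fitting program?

That could make your compound look around ten times weaker than an estimate at one equivalent. The program expects Tm to continue upward, and for an unchanged Tm, its inferred Kd scales with free ligand. Your complex may be dissociating too slowly to equilibrate, although that explanation is untested.

First, verify the active protein concentration, since the answer depends on it, and add doses between 1.5 and 6 µM.

Next, fix the unfolding enthalpy, heat capacity change and binding enthalpy in a ligand-depletion model. **Make the curve pass through your control and the earliest saturated dose.** Keep the higher doses on the graph with zero fitting weight.

Then reduce the affinity by titrating at pH 5, and analyze with unfolding parameters for that buffer. If Tm keeps climbing there, fit that whole curve. For each pH, calculate:

Kd,int = Kd,obs / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Use your sulfonamide's pKa for pKs and the zinc-bound water's for pKz. If the results differ by more than about twofold, call the number unconfirmed.

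Evidence for this approach is narrow, and agreement only shows consistency, so also run titration calorimetry near pH 10, where binding should be nanomolar.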